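Single-cell Raman spectroscopy is meant to tell quickly whether an antibiotic affects a bacterium. I've been reading that, near the inhibitory dose, some cells' spectra shift one way and others the opposite way, so the average makes a susceptible strain look resistant. Vigorous responses can add up to almost nothing.

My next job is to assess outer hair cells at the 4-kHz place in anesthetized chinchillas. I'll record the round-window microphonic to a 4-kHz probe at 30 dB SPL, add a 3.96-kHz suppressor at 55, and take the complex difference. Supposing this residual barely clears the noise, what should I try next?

My electrode also merges responses of opposite sign. The hair cells I'm suppressing sit at the probe's traveling-wave peak, where phase rotates steeply, so they offset one another like the two bacterial groups. I should expect a residual about 18 dB below the probe-alone microphonic in a healthy ear, however rippled its spectrum. I could easily discard a good preparation.

The microbiologists can classify cells singly. I can't, so I need a group whose currents agree. Those lie basal to the probe's peak, where a suppressor at about 2.1 times the probe frequency gives a residual only about 8 dB down. But raising mine to 8.4 kHz would test the 8.4-kHz place. I'll set it at 4 kHz, drop the probe to 1.9 kHz, keep both levels, and require 6 dB of clearance above noise.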